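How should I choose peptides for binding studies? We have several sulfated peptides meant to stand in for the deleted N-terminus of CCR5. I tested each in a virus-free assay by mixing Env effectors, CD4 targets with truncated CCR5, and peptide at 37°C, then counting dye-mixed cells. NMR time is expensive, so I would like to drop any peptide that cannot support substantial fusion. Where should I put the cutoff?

People usually threshold those counts, but direct coculture can make a usable peptide look weak. Env probably inactivates before it finishes engaging truncated CCR5, a slow step that seems to require bound peptide. Retest before discarding anything. Include each peptide from the moment the cells meet, keep them just cool enough to block fusion (around 27°C) for two hours, then allow two at 37°C. Last-minute peptide loses the benefit, and intact CCR5's 18°C hampers engagement. Support for this timing comes from a single Env, so check several hold lengths with yours.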